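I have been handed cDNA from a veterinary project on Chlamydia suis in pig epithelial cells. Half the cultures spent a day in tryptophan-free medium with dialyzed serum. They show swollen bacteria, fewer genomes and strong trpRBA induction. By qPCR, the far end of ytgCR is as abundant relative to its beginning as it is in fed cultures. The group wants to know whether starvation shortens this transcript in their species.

I can't answer no yet. In C. trachomatis L2, medium withdrawal can produce all these signs without the downstream transcript loss, or polarity, that harsher starvation causes. That evidence is thin, so I must check our species directly. I'll pilot 120 µM indolmycin in tryptophan-free medium to block tRNA charging, alongside vehicle and fed controls, and compare 2^(Ct5′ − Ct3′). Before trusting a negative, I need a polarity control, such as ytgD:ytgA, to fall relative to fed cultures. For now I'll write, "No polarity was detected under medium-only limitation."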